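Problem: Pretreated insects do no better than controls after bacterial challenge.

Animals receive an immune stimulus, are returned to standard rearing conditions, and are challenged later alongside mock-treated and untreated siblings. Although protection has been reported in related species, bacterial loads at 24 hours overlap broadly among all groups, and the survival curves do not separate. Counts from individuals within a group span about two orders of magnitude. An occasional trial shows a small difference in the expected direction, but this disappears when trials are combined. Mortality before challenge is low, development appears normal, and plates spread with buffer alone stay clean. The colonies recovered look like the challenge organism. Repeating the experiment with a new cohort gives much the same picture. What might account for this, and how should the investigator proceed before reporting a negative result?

The likeliest problem is that the hundredfold spread, possibly from uneven dosing, hides a modest effect. I would consider these explanations in order:

- Delivery varies. Homogenize and plate ten animals immediately after challenge. If counts differ more than about threefold, use calibrated injection, keep the suspension mixed, and add dye to reveal leaks. If they are tight, the spread arises during infection, which is common, so match age, sex and size and increase replication.
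- The pretreatment fails or fades. Measure antimicrobial peptide expression 6 to 24 hours afterward and again at challenge. No induction calls for a stronger stimulus, while a faded response calls for a shorter interval.
- The challenge conceals protection. Choose a dose that kills about half the controls, and sample at 6, 24 and 48 hours, recording deaths because survivors give biased counts.
- There is no priming with this combination of host and microbe.

Start with the time-zero counts, which take a day. Then run a positive control, stimulated about 24 hours before challenge, to see whether the assay detects protection. If you give larvae killed bacteria and challenge the adults, add a sublethal live group, since in mosquitoes, at least, the stimulus may need to persist through metamorphosis. Size the final experiment for the smallest effect that matters, randomize injection order, and analyze log counts with trial as a block.

If the positive control works and the confidence interval excludes a worthwhile effect, report a negative result for those conditions, including every trial. Otherwise, call it inconclusive and try a sublethal live stimulus or a natural pathogen.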